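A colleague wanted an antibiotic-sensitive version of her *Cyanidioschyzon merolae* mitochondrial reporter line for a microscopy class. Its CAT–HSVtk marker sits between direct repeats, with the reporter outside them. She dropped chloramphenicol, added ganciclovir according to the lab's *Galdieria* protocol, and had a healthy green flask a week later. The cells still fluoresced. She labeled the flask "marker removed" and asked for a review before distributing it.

The label is premature. Excision is rare, so effective selection should first kill most of the population. Uninterrupted growth suggests that cassette carriers are still there. Ganciclovir cannot be assumed to work outside *Galdieria*: in the related *Cyanidiococcus*, it barely holds back cells expressing CAT–HSVtk.

She should repeat the selection with 5-fluoro-2′-deoxyuridine (5-FdU), which the kinase converts into a lethal inhibitor of thymidylate synthase. This removal strategy works in *C. merolae*, although the standard 10 µg/mL comes from *Cyanidiococcus* and needs confirming in her alga.

I recommend growing the reporter line and wild type in chloramphenicol-free MA at 0, 5, 10 and 20 µg/mL. After seven days, she should pick a dose that has killed most reporter cells while sparing wild type. That flask should stay in the incubator, with three weeks from the start as a rough guide for regrowth. She can distribute a fluorescent clone once flanking and internal PCR show excision and chloramphenicol again prevents growth.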